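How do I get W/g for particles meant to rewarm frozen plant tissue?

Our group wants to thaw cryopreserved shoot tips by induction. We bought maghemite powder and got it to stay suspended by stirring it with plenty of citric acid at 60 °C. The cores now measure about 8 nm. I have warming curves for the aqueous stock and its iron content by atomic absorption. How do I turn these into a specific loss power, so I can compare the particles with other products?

The most important choice is the mass you divide by, and for your stock it should come from a magnetic measurement of the liquid itself. Your acid step can eat into the particles, producing soluble iron complexes and paramagnetic bits smaller than roughly 3 nm. Atomic absorption sees all of that, but it makes next to no heat. Don't be surprised if only half your iron is working, which would make the particles look half as good as they are.

Ask someone with a magnetometer to run a sealed, known volume of your final stock, frozen at around 250 K, out to about 5 T. Take off the signal from water and holder, draw a line through the straight portion at high field, and read where it crosses zero field. This is the spontaneous moment, m₀. Using the top reading would let the inactive iron back in.

Your magnetic oxide concentration is c = m₀/(σ × aliquot volume). For your core size, use a specific magnetization σ near 50 A·m²/kg. Handbook values of 76–92 describe bulk oxide and would overstate your W/g. With m₀ in A·m² (1 emu is 0.001 A·m²) and volume in m³, c is numerically in mg/mL.

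Now multiply the sample's heat capacity by its warming rate, correcting for heat loss and a particle-free blank. Divide those watts by c × heated volume, converted to grams. If a supplier quotes per gram of iron, divide again by 0.70.

Keep the absorption result to work out F = 0.70c/(total iron concentration), the magnetic share. Your powder dispersed without citrate should score about one, and otherwise σ or a calibration needs attention. A truly low F comes with a positive high-field slope and a cold-end upturn in field-cooled magnetization.

Repeat this for every batch, quote F and σ, and carry σ's uncertainty through proportionally. State your amplitude and frequency, and compare products at matching settings.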